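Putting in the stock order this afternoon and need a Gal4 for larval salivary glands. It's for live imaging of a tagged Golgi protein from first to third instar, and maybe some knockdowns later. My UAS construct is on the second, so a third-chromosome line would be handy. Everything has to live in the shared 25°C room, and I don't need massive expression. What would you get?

I'd get a third-chromosome, GawB-derived hsp70-Gal4 and use it without heat shock. It's constitutively active in the salivary glands in all three instars and appears silent elsewhere at 25°C, which suits your later knockdowns. Check the construct on the stock listing, since other heat shock drivers may behave differently. Stay below 30°C, including on the microscope, or it can switch on throughout the body.

I'd add fkh-Gal4 to the same order, checking the chromosome, as there is more than one version. It's on from the embryo through larval life, and having both lets you pick whichever gives the cleaner Golgi signal and later confirm knockdowns with a second driver. AB1-Gal4, also on the third, would do for imaging, but like C147, T155 and 34B it kills larvae with UAS-hid, probably through expression in vital tissues. Skip Sgs3-Gal4 for this job, because it only starts in mid third instar, although it's useful if an early knockdown wrecks the gland.

When they arrive, cross each to UAS-GFP and look at whole larvae at all three instars. Neither should be assumed to be perfectly gland specific, and expression elsewhere will matter once you're knocking down essential genes. Before that, cross to UAS-hid on moist yeast paste, where a suitable driver gives glandless larvae that still pupariate.

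For imaging, start with one copy each of the driver and your construct. Too much tagged Golgi protein can spill into the ER or enlarge the Golgi, so choose the dimmest combination that images well and compare it once with an antibody stain such as GM130. Expect many scattered puncta, which is normal for fly Golgi. First and second instars can be imaged through the cuticle, gently held under a coverslip, while third instar glands are easier dissected into Schneider's medium and imaged promptly, with a spacer to avoid squashing them.

Once you've picked a driver, build a stable stock carrying it and your construct, so each knockdown takes only one cross.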